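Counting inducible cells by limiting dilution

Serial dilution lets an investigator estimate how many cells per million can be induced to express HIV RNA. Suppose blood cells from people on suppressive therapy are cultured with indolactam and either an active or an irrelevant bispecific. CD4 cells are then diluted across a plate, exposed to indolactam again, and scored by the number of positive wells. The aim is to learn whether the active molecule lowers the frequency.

In bulk cultures from some donors, indolactam pretreatment alone weakens the later RNA response, perhaps through loss or desensitization of responsive cells. If positive wells also become scarce, even a matched comparison can miss an effect. Include vehicle and agonist-only pretreatments for every donor, re-stimulated identically, to expose any decline. Then calculate whether the irrelevant-bispecific plate has enough positive wells to resolve the anticipated reduction. When it has too few, score a null as inconclusive. When it has enough, take the frequency ratio as the bispecific's added effect on inducible expression under that regimen.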